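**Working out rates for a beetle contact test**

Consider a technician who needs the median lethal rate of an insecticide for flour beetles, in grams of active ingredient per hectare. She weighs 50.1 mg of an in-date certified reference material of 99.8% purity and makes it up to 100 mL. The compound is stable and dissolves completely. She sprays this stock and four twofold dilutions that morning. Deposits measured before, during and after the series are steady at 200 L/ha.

Begin by asking where the figure for active content comes from. When it is read from the label of a commercial formulation, the true content may be appreciably higher or lower, and all the doses inherit the error. Such work calls for an assay of the product and its spray solutions.

In this example the starting material is a certified reference substance, whose content has already been established. It is the kind of standard against which an assay would be calibrated. The solutions are also fresh, stable and fully dissolved, so the ordinary calculation from mass and volume applies.

Multiply mass by purity to obtain 50.1 mg × 0.998 = 50.0 mg. In 100 mL, this gives 0.500 g/L. Multiplying by the deposit of 200 L/ha gives a top rate of 100 g/ha, followed by 50, 25, 12.5 and 6.25 g/ha.

The technician can fit mortality to these rates as they stand, allowing for control deaths. Her report should give the estimate, its confidence interval, the certified purity and how the solutions were prepared.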